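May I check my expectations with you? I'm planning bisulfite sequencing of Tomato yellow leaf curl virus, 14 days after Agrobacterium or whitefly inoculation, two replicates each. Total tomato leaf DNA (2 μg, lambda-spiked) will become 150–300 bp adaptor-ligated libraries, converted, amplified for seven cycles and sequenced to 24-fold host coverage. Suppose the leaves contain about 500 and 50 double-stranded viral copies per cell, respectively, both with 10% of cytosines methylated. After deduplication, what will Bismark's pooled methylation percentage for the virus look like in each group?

A double-stranded viral molecule keeps its methyl marks through extraction, shearing and ligation, and conversion records them before amplification. Single-stranded viral DNA ligates poorly, so it should scarcely dilute the result.

Lower coverage in the whitefly samples is a possible concern. However, 24-fold coverage of a diploid host means roughly 12-fold per copy, giving about 6,000-fold and 600-fold viral coverage. Both are ample. Moreover, Bismark divides methylated calls by all cytosine calls, so fewer reads reduce precision without lowering the percentage.

At deduplication, independent fragments from this 2.8 kb genome may share coordinates and be discarded, especially with single-end reads or the higher load. Retention does not depend on methylation, though, so the survivors remain representative.

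Bisulfite treatment can also inflate the figure somewhat, through incomplete conversion or preferential breakage of unmethylated fragments. Lambda measures the former, typically below 1%, and both should affect the groups similarly.

Bismark should therefore report about 10% viral methylation in both groups, with no systematic difference caused by the tenfold gap in copy number.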